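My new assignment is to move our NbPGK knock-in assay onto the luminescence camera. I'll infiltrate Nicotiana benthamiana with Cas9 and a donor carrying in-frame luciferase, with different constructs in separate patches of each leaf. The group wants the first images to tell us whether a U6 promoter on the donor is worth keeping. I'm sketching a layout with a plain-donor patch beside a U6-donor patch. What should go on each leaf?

Put three donors on every leaf: promoterless, U6 at the left end and U6 at the right end. My two-patch sketch would test only one placement. At NbPGK in infiltrated leaves, right-end U6 raises knock-in reporter signal about fourfold, and left-end U6 gives no detectable gain. That size comes from GUS, but the camera reports the same insertion event, so I expect the same ranking. A dim left-U6 patch would be no reason to drop the promoter.

Here is what I need to do.

1. I'll make the donors with 1-kb arms and in-frame luciferase, including an intron so that Agrobacterium doesn't supply the light. Two flanking guide sites will release each donor, and guide sites within the arms get synonymous changes. Left U6 will face forward and right U6 in reverse.
2. I'll move each into one shared Cas9 and guide vector, so that brightness differences trace back to the donor.
3. I'll adjust the cultures to OD600 0.8 in 10 mM MgCl2, 10 mM MES and 150 µM acetosyringone, pH 5.6, and hold them for 3 hours at room temperature.
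4. I'll infiltrate non-overlapping patches on three leaves per plant, using four- to six-week-old plants and rotating the patch positions.
5. After two days I'll apply luciferin, image below saturation and subtract camera background. I'll divide each U6 patch by the promoterless patch on its leaf, average by plant, and complete three independent experiments.
6. I'll regenerate plants with the best donor and sequence both junctions.

Why the right end works is unsettled, but the layout doesn't depend on knowing. Nor will I spend patches on other promoter classes yet, since they are untested and moving U6 costs just one construct.

I'm redrawing the leaf with three patches and ordering both U6 donors. I expect the right-end patch to be brightest, and that result will make it our standard donor.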